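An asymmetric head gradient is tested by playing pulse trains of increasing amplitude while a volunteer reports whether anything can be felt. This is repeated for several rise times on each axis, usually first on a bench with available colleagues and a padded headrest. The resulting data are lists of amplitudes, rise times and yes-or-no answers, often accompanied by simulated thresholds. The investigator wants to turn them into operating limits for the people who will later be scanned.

A person reports sensation when the induced electric field excites a nerve. The amplitude required is approximately linear in zero-to-peak rise time τ, giving a threshold T = c + dτ.

The constants depend on who is tested and where their nerves lie in the field. Let φₖ denote mean-centered covariates, including age and axial offset, and let each alter both constants. The median then becomes T = c + dτ + Σ(uₖ + vₖτ)φₖ.

Individuals scatter around this median. If the scatter is logistic with scale s, the probability of sensation at amplitude G satisfies logit(P) = (G − T)/s. Renaming coefficients gives

logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ.

At P = 0.5 the logit vanishes, so

G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2.

It follows that a bench median is displaced by each covariate's mismatch multiplied by its slope, −(aₖ + bₖτ)/β2. These slopes differ between axes. On the face-stimulating left-right axis, a centimeter footward can add about 20 mT/m, and the increase with age is also strongest. Because the shoulders stop inward movement, unmeasured position errors probably inflate the threshold. This axis can therefore miss by more than 20% while the others roughly agree, even if simulations reproduce the bench.

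The equation dictates the procedure:

1. Measure the left-right axis first, in the scanner, with the actual RF coil at the deepest working insertion.
2. Sample 20–30 people across the intended ages, including young adults.
3. Obtain each glabella's offset from isocenter from localizer images.
4. Approach first sensation at several rise times, refine in small steps, and note its location. Repeat 2 and 4 cm footward to determine the position slope.
5. Fit all answers, retaining people who never felt anything, because dropping them biases the median downward.
6. Evaluate G50 at the intended ages and deepest position, and set limits knowing that half of people feel it.

The magnitudes come from one coil, and the shares due to position, age and anatomy are unsettled. To examine your own discrepancy, match datasets for age and position, then divide the remaining gap by your slope to see whether a plausible displacement explains it.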